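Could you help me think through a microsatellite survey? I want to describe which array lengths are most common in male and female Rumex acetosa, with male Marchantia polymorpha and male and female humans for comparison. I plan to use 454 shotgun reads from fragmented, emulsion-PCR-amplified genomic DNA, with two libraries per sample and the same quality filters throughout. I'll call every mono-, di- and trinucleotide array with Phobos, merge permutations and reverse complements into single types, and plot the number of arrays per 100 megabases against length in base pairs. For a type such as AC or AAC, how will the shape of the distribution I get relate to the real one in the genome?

In 454 shotgun sequencing, DNA is broken at roughly random positions, and each fragment is amplified on its own bead. The read is the combined signal of that bead's copies and spans a few hundred bases, whereas most microsatellites span a few tens.

Could those steps manufacture preferred lengths? Fragmentation would have to select particular array sizes, but breaks mostly fall in unrelated flanking sequence. PCR slippage usually affects a minority of a bead's copies, and even an early slip typically shifts an array by just one repeat. That slightly blurs a peak without building new ones at favoured lengths.

For AC or AAC, your distribution should therefore closely follow the genomic shape across short and moderate lengths, including the commonest lengths and any pronounced peaks. The far tail will be underrepresented, because longer arrays more often run off a read's end. The familiar 454 length errors chiefly affect mononucleotide runs. With similar read lengths, you can compare shapes between sexes and species, using the duplicate libraries to gauge sampling noise.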